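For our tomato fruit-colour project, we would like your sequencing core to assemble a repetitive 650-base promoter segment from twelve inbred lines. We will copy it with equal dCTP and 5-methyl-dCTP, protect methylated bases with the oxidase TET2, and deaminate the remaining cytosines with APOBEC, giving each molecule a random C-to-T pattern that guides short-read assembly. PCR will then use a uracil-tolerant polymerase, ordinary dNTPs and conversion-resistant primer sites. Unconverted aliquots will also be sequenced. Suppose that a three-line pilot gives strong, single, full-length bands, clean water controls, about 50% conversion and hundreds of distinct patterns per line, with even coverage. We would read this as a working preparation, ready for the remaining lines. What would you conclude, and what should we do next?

What I need from this preparation is many full-length molecules, each marked distinctively enough that overlapping reads can be joined across the repeats. Could the pilot look this good without delivering that?

Tomato DNA carries its own methylation, including outside CG sites, and a repetitive promoter may be heavily methylated. That could protect the same positions in every original strand. But the marks here are laid down during copying, when the polymerase draws from the mixed nucleotide pool regardless of the template's methylation. Surviving genomic strands should be a minority after amplification, and the conversion level and diversity fit random incorporation.

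Could the chemistry be failing? Without TET2 protection, APOBEC would attack methylated cytosines too and push conversion well above half. Poor deamination would push it down. Two faults might cancel, but I am not measuring biological methylation, and distinctive patterns would guide assembly however they arose.

A bottleneck, or PCR favouring a few converted molecules, would leave a handful of dominant patterns. Sequencing errors could add minor variants to those, but hundreds of patterns with even coverage make that a strained explanation. Clean water controls argue against reagent contamination. Repeat slippage would tend to give ladders or shortened products, and the bands are single and full length.

Template switching could create full-length chimeras that a gel would miss. However, each inbred line should carry essentially one allele, conversion makes the repeats less alike, and a consensus across many molecules should outvote occasional recombinants. The remaining worry is mistaking an induced T for a real difference between lines. A true T appears in essentially every molecule, whereas a true C survives in about half, and the unconverted aliquots provide an independent check.

None of these objections holds up well enough to justify another control. The pilot is not yet a finished assembly, but I am confident that it shows a working preparation. I would process the remaining nine lines with the same protocol, sequence the unconverted aliquots as planned, and assemble all twelve.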